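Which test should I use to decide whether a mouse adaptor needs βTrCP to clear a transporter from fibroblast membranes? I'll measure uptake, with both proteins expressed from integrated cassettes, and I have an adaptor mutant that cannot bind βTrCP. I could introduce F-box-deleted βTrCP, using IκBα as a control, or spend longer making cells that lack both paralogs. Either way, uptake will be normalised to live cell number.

Best answer: Many people would worry about slower growth lowering uptake per well, but your normalisation handles that. The bigger difference is that the first route asks a competitor to stand in for the enzyme's absence. A competitor may disrupt one activity while leaving another running, so an unchanged readout is ambiguous. You could stabilise IκBα, see no recovery of uptake, and wrongly cross off βTrCP.

With the HIV-1 adaptor Vpu in human 293-derived cells, this construct can miss a dependent target across all tested doses while rescuing another. Nobody knows why, and the evidence is narrow, so in fibroblasts this is only a suspicion. Your second route is the way to check it.

Disrupt both genes, confirm every allele by sequencing, and check that IκBα degradation is blocked. Then put each paralog back on its own, because they need not be interchangeable. For every line, calculate uptake without adaptor divided by uptake with it, and measure surface transporter too. Dependence should give a ratio near one in the knockout that rises on add-back.

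Carry your binding mutant through the same lines. It should match the wild-type adaptor in the knockout and differ after restoration. If they still differ in the knockout, ask whether the mutation disrupts another interaction before blaming the editing.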